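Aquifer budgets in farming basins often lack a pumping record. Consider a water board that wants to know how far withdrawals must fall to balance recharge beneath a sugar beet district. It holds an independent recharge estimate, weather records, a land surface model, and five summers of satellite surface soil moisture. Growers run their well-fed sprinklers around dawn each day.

Estimate pumping by fitting modeled moisture to observations with water applied during the growers' actual hours. Continuous application can leave modeled soil systematically drier, beyond any effect of sampling time, so the fit adds water. Because 0.01 cm³/cm³ can shift irrigation by 20% or more, totals may run about half too high despite excellent correlation, exaggerating the required cut. Findings differ among laboratories, so check locally: simulate a known dawn-applied total, retrieve it under both schedules, and compare seasonal bias before balancing the aquifer budget.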